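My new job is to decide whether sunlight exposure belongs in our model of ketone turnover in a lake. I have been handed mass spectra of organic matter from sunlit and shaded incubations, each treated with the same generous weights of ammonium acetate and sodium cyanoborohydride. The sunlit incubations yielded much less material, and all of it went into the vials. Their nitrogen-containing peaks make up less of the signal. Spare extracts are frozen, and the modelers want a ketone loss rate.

Before fitting a rate, I need each vial's dose per oxygen (millimoles of oxygen = milligrams × oxygen fraction / 16). Smaller samples probably received more equivalents, and overshooting the optimum fivefold can halve labeling, imitating ketone loss. Evidence for that decline is limited, so I will treat equal masses of both spare extracts at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents. I will compare them where nitrogen-containing signal and extracted nitrogen peak. Longer stirring would improve conversion but sacrifice carbon, so all vials get the same duration. The rate must wait.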